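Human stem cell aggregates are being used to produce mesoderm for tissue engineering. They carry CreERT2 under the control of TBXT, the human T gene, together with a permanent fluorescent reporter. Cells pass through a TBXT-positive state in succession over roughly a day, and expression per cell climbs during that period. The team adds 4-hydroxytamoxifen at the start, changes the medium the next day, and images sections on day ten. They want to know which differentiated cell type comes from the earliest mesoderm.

**Which change would best answer their question?**

They should delay drug addition by a further few hours in each set of matched wells and see which cell type stops being labelled first. Its precursors were the first to shut off the driver. On day ten, they stain for each type, divide its fluorescent area by its whole area, and compare types inside each aggregate.

**Why is the existing early treatment inadequate?**

It exposes every cohort, and the later cells carry more Cre, so they may recombine more completely. In mouse mesoderm, the advantage can be about threefold. That size may not transfer to culture, and the explanation rests on correlation, so the team should measure nuclear CreERT2 at each stage and compare it with coverage. A poorly labelled cell type could still come entirely from early mesoderm.

**Could a pulse on the day before TBXT appears isolate the early cells?**

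They should not count on it. Traces of drug acting on scarce Cre would probably mark very few cells, and later cells might still be among them. Direct labelling calls for a promoter that the later lineage lacks, with exclusion confirmed after that lineage has differentiated.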